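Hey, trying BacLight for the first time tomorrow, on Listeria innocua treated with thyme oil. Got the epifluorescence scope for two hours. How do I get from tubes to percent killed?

Wash, stain, then count red and green cells. Assuming the standard two-vial kit:

- Prepare treated, untreated, solvent-only and dead samples, ideally in triplicate. For dead cells, use 70% isopropanol for 30 to 60 minutes.
- Spin 1 ml at 10,000 g for 5 minutes, wash twice in 0.85% saline to remove the oil, and resuspend at roughly 10^8 to 10^9 cells/ml.
- Mix SYTO 9 and propidium iodide equally, add 3 µl per ml, and leave for 15 minutes in the dark, just before your slot.
- Mount 5 µl under a coverslip, or use a 1% agarose pad to keep cells still.
- At 60x or 100x, set exposures on the untreated and dead controls with FITC and Texas Red filters, then keep them fixed.
- Photograph five to ten random fields in both channels, covering at least 300 cells per sample. Focus in phase contrast, because SYTO 9 bleaches quickly.

Count afterwards in Fiji, scoring double-stained cells once, as red. Percent red is 100 × red / total. To correct for background death, use 100 × (1 − treated green fraction / solvent control green fraction).

Strictly, this is a minimum estimate of membrane damage. It misses lysed cells, and cells emptied of nucleic acids may keep a SYTO 9 rim that passes for live green on your scope. That may not hold for Listeria, so check against plates, and look for hollow rings by super-resolution if green cells far outnumber colonies. To call it killing, or measure beyond about 99%, plate dilutions on BHI agar before staining.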